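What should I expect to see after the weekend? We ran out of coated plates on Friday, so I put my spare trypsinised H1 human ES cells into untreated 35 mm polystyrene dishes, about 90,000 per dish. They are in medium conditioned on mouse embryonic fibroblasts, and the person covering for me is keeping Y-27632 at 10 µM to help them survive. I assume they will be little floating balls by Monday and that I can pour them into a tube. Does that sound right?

Look at the bottom before discarding any dishes. Sparse cells in conditioned medium with continuous Y-27632 should attach to that plastic and self-renew mostly as individuals. Besides aiding survival, the drug blocks ROCK and so weakens myosin II-dependent junctions. Surface and medium both matter, since the same dose leaves colonies intact on Matrigel and gives no attachment on bare plastic in mTeSR.

Harvest with trypsin-EDTA on Monday. This behaviour is documented by only one laboratory, so check Oct3/4 and Nanog, and confirm that colonies return on Matrigel without the drug.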